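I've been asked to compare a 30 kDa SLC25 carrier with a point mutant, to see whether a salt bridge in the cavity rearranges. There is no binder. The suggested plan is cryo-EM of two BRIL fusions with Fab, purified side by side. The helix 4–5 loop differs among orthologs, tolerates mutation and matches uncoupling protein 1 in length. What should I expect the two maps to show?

I'm looking for a tiny difference in something whose orientation will be inferred from a larger neighbour. If the two can shift against each other, the average loses fine features first. Treating both samples identically won't help, since both will lose the same information.

Here the neighbour is BRIL plus Fab, and its junctions may bend however carefully I design them. So I could well get two sharp Fabs and two indistinguishable sets of smooth helices. I might then say that the mutation changes nothing, when neither map could have shown a salt bridge.

Uncoupling protein 1 offers a way forward, because a published nanobody binds its helix 4–5 loop. Moving that epitope onto another carrier can deliver side chains, probably by holding the marker more firmly. With only one precedent, I'll pilot the unmutated carrier first.

I'll graft the same roughly 20 residues into both proteins, crossing over at matching backbone positions, in register and linker-free, and copy the donor's supporting residues nearby. The nanobody will need about six framework substitutions and a short amino-terminal trim to accept the universal Fab, NabFab. I'll add NabFab and its elbow nanobody, confirm that all four coelute, and compare each chimera's activity with its ungrafted parent. I'll collect the mutant only when the pilot resolves cavity side chains.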